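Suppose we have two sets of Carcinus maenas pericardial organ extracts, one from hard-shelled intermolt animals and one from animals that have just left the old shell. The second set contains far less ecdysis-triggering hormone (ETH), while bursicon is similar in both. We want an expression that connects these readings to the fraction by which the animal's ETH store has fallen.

An assay sees only what reaches the tube. Let S be the true store, f the fraction in the anterior and posterior bars, and L the fraction of those bars left behind. Measured content is M = S(1 − fL), so

M_after / M_before = (S_after / S_before) × (1 − fL_after) / (1 − fL_before).

The usual estimate, 1 − M_after / M_before, requires equal recovery. Yet molting organs are fragile and nearly transparent, so L tends to rise. For ETH, f is near one, and losing the bars can imitate roughly 95% depletion with S unchanged. Bursicon occurs throughout, so its f is small and its reading hardly shifts. Dividing by a reference cancels the error only if it shares ETH's location.

Since L is unknown afterward, we must make it zero. Score the bars before extraction, exclude damaged organs on anatomy alone, and apply the usual estimate to intact organs collected immediately before and after ecdysis. For unscored extracts, the equation has no unique solution, so report amounts and possible tissue loss without a percentage.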